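Worm neurons carrying a fluorescent peptide can dim during repeated stimulation while the scavenger cells that collect secreted protein look unchanged. Probably, steady secretion from other neurons swamps the contribution, and the scavengers also degrade their cargo. We tell imaging users this because any readout fed by many sources can obscure what a few are doing.

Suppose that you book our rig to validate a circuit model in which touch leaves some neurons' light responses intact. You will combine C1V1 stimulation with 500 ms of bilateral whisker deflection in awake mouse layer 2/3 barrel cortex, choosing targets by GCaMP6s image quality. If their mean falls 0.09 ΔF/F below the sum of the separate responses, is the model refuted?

Your mean collects from everyone, as the scavengers do, while your question concerns a few. Only about one cell in seven prefers the contralateral whiskers, so sparing them would barely shift it. You could reject a correct prediction.

Current evidence, which is limited and doesn't establish a cause, shows such sparing. Well-driven, contralateral-preferring neurons reach approximately the linear sum and need no inhibition discount. Untuned and ipsilateral-preferring neurons fall about 0.1 short. Please book separate mapping trials, with time to find the scarce cells that respond strongly to both stimuli. Then interleave light, whisker, combined and blank trials, and test the model against each class's own shortfall.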